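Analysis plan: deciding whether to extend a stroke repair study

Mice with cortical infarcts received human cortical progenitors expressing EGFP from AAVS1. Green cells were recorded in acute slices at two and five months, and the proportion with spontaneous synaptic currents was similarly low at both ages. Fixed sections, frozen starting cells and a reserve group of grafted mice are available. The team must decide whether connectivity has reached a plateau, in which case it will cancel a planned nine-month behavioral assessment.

The decision requires an estimate for all human neurons at each age. EGFP can be silenced during differentiation, including at AAVS1. If neurons go dark as they mature, the green population could remain poorly connected while the graft as a whole progresses. Support for this bias is sparse and its size is unknown, so we will assess it directly.

1. We will thaw starting cells, check that nearly all are green, and track their signal through differentiation.

2. Sections from both ages will be stained for STEM121 and MAP2 to define human neurons, with NeuN, DCX and SOX2 to assess developmental stage.

3. The principal measurement will be f, the targetable fraction of human neurons in each mouse. An observer will outline neurons without seeing EGFP, and only then classify them as bright, dim or negative. Scoring will use unamplified fluorescence matched to live slices, because anti-GFP staining would inflate f.

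4. We will test whether visibility declines with graft age and cellular maturity.

5. Recordings in reserve mice will include dim cells. Each cell will receive a red fill, a brightness score, a location inside or outside the core, and staining for human and neuronal identity.

6. At each age, the connected proportion will be p = f × v + (1 − f) × u, with v measured in visible neurons and u in invisible ones. Where u is missing, we will set it to 0 and then 1 to obtain bounds, and add uncertainty across mice.

7. We will estimate u at five months by recording nonfluorescent graft cells subsequently confirmed as human neurons.

We will declare a plateau only if the graft-wide estimates exclude a meaningful increase. If nearly all neurons are visible at both ages, the original comparison stands. Wide bounds will be reported as inconclusive and will not justify cancellation. Existing results will be labeled as reporter-positive samples that may exclude mature neurons. We will not treat EGFP loss as proof of maturity, or spontaneous currents as proof of host innervation.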